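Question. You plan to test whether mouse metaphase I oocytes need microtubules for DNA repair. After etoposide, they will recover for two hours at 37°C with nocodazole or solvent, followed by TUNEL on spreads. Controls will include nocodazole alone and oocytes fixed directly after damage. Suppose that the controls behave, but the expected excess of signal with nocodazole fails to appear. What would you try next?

Model answer. The groups may differ in how exposed the target is, as well as in how much there is. Detection requires contact, so obstruction imitates absence. Similarly, coating a membrane with blocking protein can erase binding to lipid spots, possibly by covering their small head groups.

Here the probe is the labelling enzyme and the targets are DNA ends. Damaged bivalents recovering without microtubules become disorganised, which probably obstructs labelling. TUNEL can even fall below that of repairing controls, so abandoning the hypothesis would be premature.

I would treat the low signal as probable under-detection. Neither control excludes this, since neither combines damage with recovery in the drug. First I would score the existing spreads for cruciform bivalents. Then I would repeat with comet assays on undamaged, freshly damaged and recovered oocytes, each with and without nocodazole. Low TUNEL alongside persistent tails and disorganised bivalents would indicate missed damage, and only the comet comparison could support impaired repair.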